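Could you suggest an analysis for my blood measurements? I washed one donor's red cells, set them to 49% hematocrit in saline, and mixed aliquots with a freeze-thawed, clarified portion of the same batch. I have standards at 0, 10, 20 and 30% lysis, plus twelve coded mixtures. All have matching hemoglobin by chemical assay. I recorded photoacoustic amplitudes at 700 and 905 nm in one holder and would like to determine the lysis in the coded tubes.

Most people would first try the wavelength ratio, assuming that equal hemoglobin fixes overall amplitude. In suspensions this dense, however, lysis lowers both amplitudes, and the ratio cancels the useful change.

Normalize for fluence and gain, solve P = εHb·a + εHbO2·b at both wavelengths, and take T = a + b. Expect T to shrink roughly in step with the intact cells. Estimate lysis as 1 − T/T0, using your 0% tube for T0, then correct it with your standards' curve. The approach is only lightly tested, so use replicates to find the smallest detectable change.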